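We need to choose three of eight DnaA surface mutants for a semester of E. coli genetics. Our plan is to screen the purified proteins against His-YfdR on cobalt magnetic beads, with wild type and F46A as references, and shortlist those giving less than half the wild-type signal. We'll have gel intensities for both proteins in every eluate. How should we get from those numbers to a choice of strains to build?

Most people would first divide each DnaA band by its YfdR band and apply the cutoff. That could cost you good candidates. Wild-type DnaA increases YfdR recovery on these beads, while weakly binding F46A does not, so the ratio moves such a mutant closer to wild type.

Suppose a mutant returned 40% as much DnaA as wild type and two-thirds as much YfdR. Its ratio would be 60% of wild type, and it would miss your shortlist. Which calculation better tracks true affinity is unsettled, so define your cutoff explicitly in terms of DnaA recovered from equal inputs.

1. Combine 10 pmol of His-YfdR with 20 pmol of each DnaA, including both references in every run. Bind on ice with 20 mM imidazole and wash with 50 mM.

2. Give each DnaA a parallel tube lacking YfdR, and include one tube of YfdR alone.

3. Put standards for both proteins on each gel, and convert unsaturated bands to picomoles.

4. Subtract the DnaA recovered without YfdR from the corresponding test value.

5. Calculate each score as 100 × corrected mutant DnaA / corrected wild-type DnaA from the same run. Average three independent runs and show their spread.

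6. Tabulate recovered YfdR next to the YfdR-only value. Your new mutants may raise it to different degrees, so keep it out of the score.

7. Shortlist mutants scoring below 50, repeating any whose spread straddles that line.

8. Confirm the direction of each defect by holding DnaA on biotinylated oriC DNA and measuring captured YfdR. F46A binds less in that arrangement too. Measure retained DnaA as well, since partners such as DiaA raise its recovery on oriC.

Build strains for the three lowest-scoring shortlisted mutants whose defects hold up in the second assay. If fewer qualify, build only those.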